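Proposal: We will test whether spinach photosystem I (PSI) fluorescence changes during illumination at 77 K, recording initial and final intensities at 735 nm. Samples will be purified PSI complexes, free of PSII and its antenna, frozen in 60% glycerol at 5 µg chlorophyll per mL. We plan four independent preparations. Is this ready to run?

Review: Attributing a time course at one wavelength to one component is risky whenever something else emits there and varies too. In frozen leaves that something is PSII, whose tail stretches past the PSI band and lends it false variable fluorescence. Leaf work therefore calls for finding the Fv/Fm minimum, around 750 nm, and fitting the residual PSII contribution.

All of that requires PSII in the sample, and these preparations have none. There is no tail to avoid or estimate, and leaving the PSI peak would only cost signal. Run the four preparations at 735 nm as written.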